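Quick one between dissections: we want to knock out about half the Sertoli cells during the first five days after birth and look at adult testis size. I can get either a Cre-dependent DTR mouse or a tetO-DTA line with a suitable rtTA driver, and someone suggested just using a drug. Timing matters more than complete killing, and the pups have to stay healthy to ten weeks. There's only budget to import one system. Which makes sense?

I'd import the Cre-dependent DTR mouse and cross it to Amh-Cre, assuming you have that driver or can get it within budget. One diphtheria toxin injection gives a sharply timed hit, the dose sets the extent, and pups can survive to adulthood after partial Sertoli ablation.

1. Cross homozygous DTR mice to Cre heterozygotes, so toxin-injected Cre-negative littermates are your controls. Include some vehicle-injected Cre-positive males.
2. Pilot a single subcutaneous dose at P2, trying roughly 1, 3, 10 and 30 ng per pup. Around 100 ng gives near-complete ablation. Freeze single-use aliquots from one lot, since potency varies.
3. Check cleaved caspase-3 after a day or two, and count SOX9-positive cells per testis at about P7.
4. Follow your best dose to ten weeks, recording body weight, testis weight and Sertoli number. Survivors divide until about two weeks of age, so the deficit may shrink.

I'd choose tetO-DTA only if you can't get a Sertoli Cre. Onset and washout are slower, and leak can kill cells early. If you do use it, pilot doxycycline injections in the pups themselves, since milk may deliver too little within your window.

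I don't know of a drug that kills Sertoli cells selectively enough. Antimitotics also hit germ cells and growth, although blocking FSH signaling is an option if reducing Sertoli proliferation would answer your question.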